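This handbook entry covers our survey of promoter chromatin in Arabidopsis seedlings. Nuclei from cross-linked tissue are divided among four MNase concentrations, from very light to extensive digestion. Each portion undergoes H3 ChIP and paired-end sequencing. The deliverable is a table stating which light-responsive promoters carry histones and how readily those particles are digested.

A quick mononucleosome profile can report occupied promoters as empty, because fragile particles are cut to sub-nucleosomal length at even the lowest dose. All-length coverage also hides them, since intact nucleosomes vastly outnumber their fragments. Steps 2 and 4 matter most.

1. Turn off short-insert filters, which remove the evidence. Separate fragments under 140 bp from those of 140–200 bp, confirming on histograms that the split falls just below the mononucleosome peak.

2. Combine concordant replicates within each concentration. Compute counts per million (CPM) against each size class's own total, so that the scarce short class becomes visible.

3. Calculate fragments × repeat length (about 170 bp) / mappable genome size. Aim above 240 overall and 1.3 for light-digest short fragments, because shallow sampling mimics absence.

4. Call candidates from the lightest digest's short fragments, where fragile particles are best represented. Map ordinary nucleosomes from the longer fragments of all digests together.

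5. Require five fragments per candidate to limit noise. Also require either no ordinary nucleosome overlap or at least fourfold short-over-long CPM in the lightest digest, since accessible nucleosomes shed short pieces too.

6. Measure fading by regressing log2(short CPM + pseudocount) on log2(concentration), taking the median of sample medians as pseudocount. Detrend slopes against GC with LOESS (span 0.1), because MNase favors AT-rich DNA.

7. Graph score against rank on axes scaled from zero to one. The low tail is fragile until the smoothed slope first dips below one, which separates it from the bulk. Mark promoters with a call within 200 bp upstream of the start site.

8. Validate the calls, because support comes mainly from flies and yeast. Marked promoters should show a light-digest short peak within the mononucleosomal trough, while heavy-digest short fragments should trace the ordinary array.

Report relative instability only. Never substitute input libraries, whose short promoter fragments largely come from other proteins.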